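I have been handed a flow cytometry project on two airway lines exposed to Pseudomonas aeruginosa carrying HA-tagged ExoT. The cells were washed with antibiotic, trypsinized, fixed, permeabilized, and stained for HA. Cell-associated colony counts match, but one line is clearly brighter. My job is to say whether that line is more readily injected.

Trypsin spares effector from engulfed bacteria too, and lines with equal binding can differ severalfold in engulfment, even of Pseudomonas. My cytometer sums both sources, and colony counts pool both populations.

I need matched slides. I'll stain bacteria in one color before permeabilization and another afterward, counting those with only the second as internal. Then I'll compare between-line ratios of HA signal, internal bacteria, and external bacteria per cell. If brightness follows internal counts, I'll report more cell-associated ExoT accompanying more uptake. If uptake is similar or negligible, injection remains a reasonable reading.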